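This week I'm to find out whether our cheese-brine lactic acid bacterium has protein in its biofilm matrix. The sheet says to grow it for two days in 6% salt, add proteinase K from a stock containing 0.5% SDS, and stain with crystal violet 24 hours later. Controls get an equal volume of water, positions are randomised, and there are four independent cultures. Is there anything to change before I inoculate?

Edge effects come to mind first, but randomising the positions keeps them from favouring either group. I'm less comfortable with inferring that a substance is present from the colour lost when I attack it. That works if the attack carries material away and leaves the rest staining normally. If the remains cling on in an altered state, they may hold as much dye as before, or more.

For an established film of a bacterium like ours, protease can push crystal violet upward, as periodate can. Loosening without detachment is a possible reason, though unproven. I could end up reporting "no protein" when protein is there and something else provides the support. The SDS muddies things further, because it can bind crystal violet and only the treated wells receive it.

I'll replace the water with the enzyme's complete buffer, SDS included, and add cell-free blanks for both. I'll also add DNase I with its own control. Extracellular DNA may be the scaffold even in a film this old, and DNase can reduce staining when put straight into spent medium at our salinity, so it merits testing on this strain. Then I'll test the blank-corrected ratios for change in either direction. If protease gives a ratio above one, I'll compare attached cell counts in spare wells, and report neither extra growth nor absence of protein from the colour alone.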